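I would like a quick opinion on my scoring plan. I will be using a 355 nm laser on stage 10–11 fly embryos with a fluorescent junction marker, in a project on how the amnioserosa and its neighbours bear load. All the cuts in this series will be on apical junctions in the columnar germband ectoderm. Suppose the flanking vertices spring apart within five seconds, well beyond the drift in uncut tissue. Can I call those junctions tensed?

Yes. Outward movement needs a second look in the flat amnioserosa, where nuclei extend beneath neighbouring cells and the occasional outward response has been seen to correlate with cutting one. Your cuts are all in the germband, where recoil is valid evidence of tension. Indeed, germband cuts are the reference for what true recoil looks like.

Use your junction marker as planned. Measure the distance between the flanking vertices before and after cutting, compare the increase with your uncut tissue, and report the junctions that spring apart as being under tension.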